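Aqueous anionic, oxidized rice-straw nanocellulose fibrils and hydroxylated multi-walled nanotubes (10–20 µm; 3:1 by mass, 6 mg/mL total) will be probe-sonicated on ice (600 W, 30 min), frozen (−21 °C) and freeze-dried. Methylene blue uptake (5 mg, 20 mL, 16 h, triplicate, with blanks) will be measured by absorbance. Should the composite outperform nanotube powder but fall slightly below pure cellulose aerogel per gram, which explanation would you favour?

Your readout is the light lost near 664 nm in the remaining liquid, so anything that absorbs or scatters there counts as unbound dye. Nanotubes shed from an uncrosslinked aerogel could therefore make the composite look slightly worse than it is. Each sample contains 1.25 mg of nanotubes, or about 60 mg/L if all escaped. As a rough estimate, 5% remaining suspended would add 0.1 absorbance units, equivalent to 0.5 mg/L of dye or 2 mg/g of uptake. That is small against likely capacities of 100 mg/g or more, and centrifugation with a dye-free composite blank would deal with most of it.

Now consider what you would see if the components did not interact at all. Methylene blue is cationic and binds readily to the carboxylates on oxidized cellulose, where 0.5 to 1 mmol/g of charge could hold roughly 160 to 320 mg/g. Hydroxylated multi-walled nanotubes bind it through aromatic and other surface interactions, but have far less charge and inaccessible inner walls. With illustrative capacities of 200 mg/g for cellulose and 80 mg/g for nanotubes, a 3:1 blend gives 170 mg/g. That reproduces your ranking, with a deficit much larger than the likely optical error.

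Nanotubes might also cover some cellulose sites, while sonication exposes more nanotube surface. However, the fine fibrils should offer far more surface than this amount of nanotubes could cover, and neither effect is needed to explain a slight shortfall.

I would favour simple dilution of the stronger adsorbent: anionic cellulose does most of the binding, and you have replaced a quarter of it with something that binds less per gram. Compare the composite with 0.75 times the cellulose uptake plus 0.25 times the nanotube uptake, ideally at similar residual dye concentrations. Only a clear departure from that value would suggest synergy or site blocking.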